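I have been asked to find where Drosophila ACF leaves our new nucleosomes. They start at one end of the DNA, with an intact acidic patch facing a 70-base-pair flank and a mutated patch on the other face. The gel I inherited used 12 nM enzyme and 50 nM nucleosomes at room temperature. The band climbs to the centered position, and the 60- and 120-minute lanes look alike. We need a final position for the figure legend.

Ordinarily I would call two matching lanes an endpoint, but with ACF this scarce, a centered intermediate can linger long enough to look finished. These octamers should continue toward the far end, lowering the band again overnight or over days. I will add samples at 4, 17, 48 and 90 hours and run 100 nM ACF alongside to reveal the likely destination sooner. That timing rests on qualitative gels, so I will accept a position only when late samples several-fold apart match each other and the excess-enzyme reaction. Otherwise, I will report only the direction.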